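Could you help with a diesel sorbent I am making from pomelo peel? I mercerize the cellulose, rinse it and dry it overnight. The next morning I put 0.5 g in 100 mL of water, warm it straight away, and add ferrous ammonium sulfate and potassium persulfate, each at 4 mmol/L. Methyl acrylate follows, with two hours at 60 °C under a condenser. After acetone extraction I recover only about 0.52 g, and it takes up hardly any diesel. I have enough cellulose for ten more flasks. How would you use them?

Spend the first four on finding out whether your fiber needs to swell again. Overnight drying probably closes its pores, leaving few sites within reach despite the mercerization. A day in water can raise grafting from a few percent to most of the fiber's starting weight. You may be tempted to degas or use less iron, but neither opens the fiber. Air is acceptable under your condenser, and equimolar iron is a good choice.

Weigh four 0.5 g portions. Stir two slowly, each in 100 mL of water, for 24 hours at room temperature. Put the other two in the same volume just before use. Keep that volume fixed, because either more or less water can hurt considerably.

Leave each portion in its water and fit the condenser in a fume hood. Warm to 40 °C, add your usual iron and persulfate, and stir for 10–15 minutes. Your dose is a reasonable guess, though it may need tuning. Slowly add distilled methyl acrylate to 0.24 mol/L, then maintain 55–65 °C for two full hours.

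Wash the products with water, Soxhlet-extract with acetone for 72 hours, and dry. Make sure a repeat extraction takes off nothing further. Percent grafting is 100 × (extracted dry mass − starting dry mass) / starting dry mass. Compare the 1735 cm⁻¹ infrared band with that of your mercerized peel, because leftover hemicellulose contributes there.

The best soak length is not established, so use the next flasks to extend it until the gain plateaus. If yields stay poor, examine temperature, persulfate and reaction time before spending fiber on nitrogen.

For diesel, aim near 90% grafting, where a few grams per gram is plausible. Lightly grafted fiber may take up essentially none. That guidance rests on limited evidence, so measure uptake on your own extracted product.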